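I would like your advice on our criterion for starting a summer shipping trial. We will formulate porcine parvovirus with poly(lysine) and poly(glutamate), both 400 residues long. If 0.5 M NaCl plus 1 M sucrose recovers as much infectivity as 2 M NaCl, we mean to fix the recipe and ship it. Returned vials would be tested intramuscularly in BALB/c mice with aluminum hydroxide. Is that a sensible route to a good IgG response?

Approving a recipe on recovered infectivity can pass a weaker immunogen. Your two solutions should give similar titers, yet the sucrose mixture leaves some coacervate intact, and the treated material raises less IgG than free virus even without heat. Testing only returned vials could lead you to blame the journey.

Start with fresh material, and look for droplets at injection strength. Give mice matched antigen and alum doses as treated coacervate, free virus in buffer, or free virus in the salt and sucrose mixture, with a polypeptide-only control alongside. Titrate IgG on native antigen, then calculate the coacervate group's geometric mean titer over each free-virus group's, with confidence intervals.

If it falls short, compare antigen adsorption to alum in buffer and in release solution with and without polypeptides, using alum-free blanks. Lower adsorption or IgG with the solution alone makes dilution or exchange worth trying first, while watching for new droplets. Otherwise, try removing the polypeptides before adding alum, and account for lost antigen. Either change needs confirming in mice.

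Make the antibody result your criterion, and ship once you have it.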